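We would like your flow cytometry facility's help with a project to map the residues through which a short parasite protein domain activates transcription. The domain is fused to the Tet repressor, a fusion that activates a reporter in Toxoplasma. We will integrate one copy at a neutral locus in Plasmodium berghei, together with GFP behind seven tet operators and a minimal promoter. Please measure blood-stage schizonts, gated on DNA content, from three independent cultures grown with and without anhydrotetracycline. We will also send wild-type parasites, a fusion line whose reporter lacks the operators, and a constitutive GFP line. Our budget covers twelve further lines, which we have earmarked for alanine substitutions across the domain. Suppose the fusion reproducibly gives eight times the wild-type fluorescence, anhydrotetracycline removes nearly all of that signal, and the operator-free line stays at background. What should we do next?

An eightfold signal across three cultures should be comfortably measurable for us. Your wild-type parasites account for autofluorescence, and gating on DNA content limits differences caused by parasite stage. The constitutive line will reveal whether anhydrotetracycline dims GFP or harms the parasites generally. If it stays bright, then the drug response and the silent operator-free line together make a strong case that fluorescence depends on your fusion binding the operators.

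But which part of the fusion is doing the work? The drug releases the whole protein from DNA, and removing the operators prevents the whole protein from binding. Neither separates your domain from the Tet repressor carrying it. A protein bound at seven sites beside a minimal promoter could shift nucleosomes and expose that promoter, or the repressor's own surface could recruit some transcription machinery. Its name describes its job in bacteria and does not guarantee that it is inert in Plasmodium. The Toxoplasma result is encouraging, but it comes from another organism with a different promoter and chromatin setting.

If the repressor alone supplied most of the eightfold rise, all your controls would behave just as you describe. Your alanine mutants would then mostly stay bright, suggesting that activation is spread redundantly across the domain. Any that went dim might simply have destabilized the fusion, and you would name those as activating residues. You could spend all twelve lines mapping an activity that the domain does not have here. I cannot say that this is the likelier outcome, but nothing you are sending excludes it, and even a partial contribution would change the baseline for scoring every mutant.

Please hold the substitutions and spend one line on the Tet repressor without the domain, using the same locus, promoter and reporter. Check by blot that it is expressed comparably, and we will measure it beside the fusion, with and without drug. If the fusion is clearly brighter, use the remaining eleven lines to map that difference.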